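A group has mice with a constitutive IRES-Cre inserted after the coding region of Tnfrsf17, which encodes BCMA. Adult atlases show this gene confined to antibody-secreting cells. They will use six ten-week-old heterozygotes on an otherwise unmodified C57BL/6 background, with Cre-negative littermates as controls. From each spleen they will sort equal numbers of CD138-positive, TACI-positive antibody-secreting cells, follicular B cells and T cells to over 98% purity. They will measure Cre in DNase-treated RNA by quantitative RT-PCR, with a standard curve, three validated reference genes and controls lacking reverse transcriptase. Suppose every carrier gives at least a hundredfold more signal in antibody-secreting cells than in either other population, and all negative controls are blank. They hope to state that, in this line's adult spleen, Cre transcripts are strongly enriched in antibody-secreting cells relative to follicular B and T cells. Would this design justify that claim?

A Cre signal in these tubes has to come from RNA before it can tell me anything about expression. Every cell in a carrier holds the Cre gene, so genomic DNA could amplify from all three populations, and Cre-negative littermates would never reveal it. But the samples are DNase-treated and the reactions without reverse transcriptase are blank, which settles that. The blank littermates then exclude primers that amplify some native mouse transcript.

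Could preparation create the difference? Cells spend hours being dissociated, stained and sorted, and messages can decay meanwhile. Yet all three populations come from the same suspension, and general degradation or poor extraction would also lower the reference transcripts. I see no plausible reason for intact B and T cells to lose 99% of one message selectively in every mouse. Sorting errors are no more troubling, because stray antibody-secreting cells would raise the signal in the other tubes and shrink the contrast. They might even account for all the signal there, so I wouldn't read a faint product as true expression in B or T cells.

The comparison between such different cells gives me more pause. Antibody-secreting cells are large and rich in RNA, with immunoglobulin dominating their messages, so equal cell numbers do not mean equal input. Three validated reference genes address this, and even a residual severalfold bias would leave a hundredfold difference looking strong. The standard curve likewise guards against exaggerating the ratio by assuming perfect amplification.

With a constitutive Cre, brief expression in a precursor or the germline could permanently recombine a floxed allele in cells that no longer make the enzyme. That would matter for lineage tracing or conditional deletion. These mice have no floxed allele, however, and the claim concerns only transcripts present in three adult splenic populations, which is exactly what is measured.

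Given the same large result in all six carriers, I am confident that the design justifies the statement. I would run it as planned and keep their wording.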